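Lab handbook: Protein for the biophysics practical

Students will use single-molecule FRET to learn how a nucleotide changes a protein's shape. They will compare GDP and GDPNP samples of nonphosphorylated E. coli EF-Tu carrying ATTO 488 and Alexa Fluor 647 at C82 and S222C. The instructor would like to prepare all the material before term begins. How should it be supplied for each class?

1. Label protein just before class and keep it unfrozen. Anecdotally, even flash-freezing in glycerol can leave an unpredictable population at efficiencies around 0.9 to 1, which students could misread as closed molecules.

2. Save a GDP histogram of this fresh material. GDP leaves the protein mostly open, so unexpected high FRET stands out.

3. Run every thawed backup with GDP, because tubes may differ.

4. Hand out a backup only if it matches the saved histogram. If the signal above about 0.9 has grown, label a new batch.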